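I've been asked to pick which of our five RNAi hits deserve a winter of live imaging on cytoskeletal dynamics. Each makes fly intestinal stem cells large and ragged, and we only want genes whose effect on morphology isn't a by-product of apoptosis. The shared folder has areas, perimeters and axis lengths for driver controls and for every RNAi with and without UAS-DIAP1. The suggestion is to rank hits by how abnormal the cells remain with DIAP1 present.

Abnormal compared with what, though? DIAP1 can make these cells bigger unaided, and bigger cells tend to have more ragged edges even in controls. Ranking against the driver control could commit us to months of filming something DIAP1 did. I need a DIAP1-only cross, aged and imaged beside the other genotypes, before I recommend anything.

A hit will earn credit for size only if its DIAP1 combination exceeds that baseline. A tie goes in the undecided pile.

For raggedness, I'll plot form factor, 4π × area/perimeter², against area and check aspect ratio for simple stretching. If form factor tracks size, I'll take an area window the genotypes share, confirm that sizes match inside it, and compare gut medians. Subtracting the DIAP1-only average won't do, since an RNAi may change how strongly shape follows size.

The microscope time should go to hits whose size-matched cells are about equally ragged with and without DIAP1, and more ragged than DIAP1-only cells. I'll see whether that shortlist survives moving the window, and warn everyone that nonapoptotic death is still possible.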